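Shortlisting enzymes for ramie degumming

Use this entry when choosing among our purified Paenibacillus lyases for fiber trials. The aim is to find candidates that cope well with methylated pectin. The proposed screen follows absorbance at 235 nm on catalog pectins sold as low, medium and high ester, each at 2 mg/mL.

1. Measure each pectin's size, methylation and composition, because catalog descriptions can mislead.
2. Compare intact and sonicated portions of equal methylation, since some lyases respond to size and others do not.
3. Regress activity on the measured properties across about fifteen pectins, as molecular weight can dominate a ranking.
4. Run 0.01 to 2 mg/mL curves on large pectins near 0, 55 and 80% methylation, because concentrated substrate can hide a high Km.
5. Advance enzymes whose tolerance remains after size adjustment and at the pectin concentrations expected during degumming.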